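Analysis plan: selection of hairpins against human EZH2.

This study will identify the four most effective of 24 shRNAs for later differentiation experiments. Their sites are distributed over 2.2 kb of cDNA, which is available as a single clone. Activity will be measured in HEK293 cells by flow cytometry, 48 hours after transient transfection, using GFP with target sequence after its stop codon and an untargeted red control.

Each hairpin will be scored on a separate short reporter carrying the 400–650 bp native fragment that contains its site, placed directly behind GFP. The intact cDNA will not be used for ranking, because long inserts can mask activity and tend to disadvantage distant sites.

The endpoint will be 100 × [1 − (G/G₀)/(R/R₀)]. G and R denote percent positive times geometric mean for green and red, and zero denotes the same fragment's empty-vector control.

Since the size range is provisional, we will plot scores against junction distance, retest lagging distant sites nearer GFP, and validate finalists on endogenous EZH2.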